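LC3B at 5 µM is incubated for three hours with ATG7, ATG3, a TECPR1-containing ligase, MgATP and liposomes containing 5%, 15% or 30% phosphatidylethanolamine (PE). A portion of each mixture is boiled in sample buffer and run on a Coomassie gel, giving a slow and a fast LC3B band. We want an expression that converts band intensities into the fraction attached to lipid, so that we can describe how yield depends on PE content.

The mixtures were boiled whole, so each lane contains the soluble products of ATG7 as well as the membrane-bound protein.

To see why that matters, follow LC3B through the reaction. It starts unmodified, in amount U. ATG7 uses ATP to AMPylate its C-terminus, giving a soluble intermediate, A. Transfer through ATG3 to lipid gives the product, L. We want L / (U + A + L).

Because A can migrate with L, the gel instead reports (A + L) / (U + A + L). This is too high by A / (U + A + L), and can be positive with no lipidation at all.

Omitting ATP sets both A and L to zero, so it cannot distinguish them. Omitting ATG3 removes L and exposes A, but that value cannot simply be subtracted, since productive reactions may consume A.

We need a property that separates the two, and only L is anchored to liposomes. The procedure follows from this.

1. Preclear the proteins by centrifugation. Prepare fresh reactions, plus controls lacking ATG3, ATP or liposomes.
2. Before adding detergent, centrifuge at roughly 180,000 × g for 30 minutes.
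3. Immediately collect all the supernatant, which carries U and A.
4. Make both fractions up to one common volume in sample buffer and load equally, so that their intensities can be added.
5. Stain, and measure background-subtracted bands in the linear range.

The fast pellet band now represents L, giving:

**% lipidated = 100 × fast pellet band / all LC3B bands in pellet and supernatant.**

This assumes that soluble protein stays out of the pellet, which the no-ATG3 and no-liposome pellets test. It also assumes that all three compositions sediment well. Verify that with fluorescent lipid, and spin longer or use flotation if needed.

A was identified from its reaction requirements and has no established typical size. Estimate it from the fast supernatant band's share of total LC3B.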